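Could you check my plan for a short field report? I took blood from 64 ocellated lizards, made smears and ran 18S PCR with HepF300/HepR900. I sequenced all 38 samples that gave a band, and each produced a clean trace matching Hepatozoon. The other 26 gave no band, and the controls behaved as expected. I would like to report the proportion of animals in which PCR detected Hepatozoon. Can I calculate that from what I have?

Yes, the ordinary calculation is right for these data.

These primers cause a scoring problem when a product reads as an eimeriorinid, such as Schellackia or Lankesterella. They favor those parasites in mixed infections, so even a clean eimeriorinid trace leaves Hepatozoon unknown until another test settles it. All your bands were sequenced and all read as Hepatozoon. No animal is in that uncertain category, and none needs retesting on that account.

1. Match each sequence to its animal, and check that recaptures or repeat reactions have not been counted twice.

2. Score the 38 animals with sequences as Hepatozoon positive. The reads are direct evidence, and they stand even if you find no gamonts on the corresponding smears.

3. Score the 26 animals without bands as not detected by this PCR. A competing eimeriorinid product would itself have given a band, so it does not explain these empty lanes.

4. Divide the positives by the number tested. This gives 38/64, or about 59%. Add a standard binomial confidence interval, such as the Wilson interval.

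5. State the tissue, extraction method, primers and controls, and say that every positive was confirmed by sequencing. Tissue matters to anyone comparing surveys, because blood reveals more infections than tail tips do.

6. Label the figure as prevalence detected by conventional PCR. Light infections can fall below its detection limit, so qPCR might find more, but you do not need it for the quantity you asked about.

Keep the conclusion to Hepatozoon, since sparse eimeriorinids can escape detection and these reads do not prove their absence. You can write the report now with the results in hand.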